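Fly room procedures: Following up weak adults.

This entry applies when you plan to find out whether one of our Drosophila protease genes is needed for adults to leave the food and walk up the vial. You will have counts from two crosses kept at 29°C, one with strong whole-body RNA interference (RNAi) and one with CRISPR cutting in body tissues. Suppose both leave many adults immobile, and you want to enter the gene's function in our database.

1. Enter the result as a reagent phenotype for now. Both treatments trap Drosophila adults in their food when aimed at pkm, although flies inheriting disabled pkm escape this, so agreement cannot establish a requirement.

2. Obtain two independent nulls, meaning lines with the gene heritably disabled, and confirm them by sequencing. This is the deciding test. Allow several generations if making them.

3. Score them beside both crosses and controls carrying only the expression driver, all at 29°C, so temperature cannot explain a difference. Invert vials before emergence to keep immobile adults from sinking out of sight.

4. If the nulls look normal, run each reagent in null and wild-type backgrounds against reagent-free siblings, counting only true nulls in the former. Persisting immobility is an artifact because no functional target remains. Disappearance only suggests an explanation, such as compensation or a side effect of cutting.

5. Enter "required" if the nulls are immobile, preferably after rescue by restoring the gene. If they walk normally, enter "dispensable for walking at 29°C".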